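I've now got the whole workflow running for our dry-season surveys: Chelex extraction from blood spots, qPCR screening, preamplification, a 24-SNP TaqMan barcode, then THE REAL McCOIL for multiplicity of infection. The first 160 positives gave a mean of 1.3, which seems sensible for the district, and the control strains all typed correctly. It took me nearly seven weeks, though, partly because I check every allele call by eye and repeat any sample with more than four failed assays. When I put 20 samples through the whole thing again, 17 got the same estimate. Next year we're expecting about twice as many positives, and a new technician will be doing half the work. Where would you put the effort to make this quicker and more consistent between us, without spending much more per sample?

I'd put the effort into allele calling, since it takes time and is where two people will differ most. Use your 160 curated samples to set fixed rules for each assay in R or your instrument's software, anchored to single-strain and mixed controls on every run. Then review only the flagged calls.

Next, check whether repeats changed your estimates. McCOIL handles a few missing calls, so try rerunning only failed assays, in one weekly batch. Keep its maxCOI at a locally realistic value, since a generous cap can occasionally give single-clone samples with many gaps very high estimates. Set a screening Ct cutoff where repeats stop helping, but report exclusions, as they favour denser infections.

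Agreement of 17 in 20 is reasonable. See whether the other three were low density, in which case duplicate preamplification of weak samples should help. Before the season, have the technician type those same 20 blind and compare calls SNP by SNP.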